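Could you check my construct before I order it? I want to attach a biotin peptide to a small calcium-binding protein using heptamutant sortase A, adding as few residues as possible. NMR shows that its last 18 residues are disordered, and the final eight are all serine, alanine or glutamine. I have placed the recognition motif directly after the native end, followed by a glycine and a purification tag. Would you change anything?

Sortase ligation depends on the residues just before the motif as well as on flexibility. Clustered aspartates and glutamates in roughly the last five positions can leave even a disordered tail slow to react, which calls for a glycine spacer. Your final eight residues include neither, and the long tail keeps the motif clear of the fold, so order the construct as drawn. Run the usual room-temperature pilot with your biotin peptide at its intended concentration, follow conversion by intact mass, and stop when product levels off.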